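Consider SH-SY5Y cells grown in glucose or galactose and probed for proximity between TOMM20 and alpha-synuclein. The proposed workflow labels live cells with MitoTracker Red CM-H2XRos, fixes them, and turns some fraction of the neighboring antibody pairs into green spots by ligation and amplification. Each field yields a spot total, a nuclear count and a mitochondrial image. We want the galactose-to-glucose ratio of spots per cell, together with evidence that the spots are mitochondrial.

Let N be spots per cell without dye, and L the fraction lost through MitoTracker loading. Stained cells yield S = N(1 − L), so

S_gal/S_glu = (N_gal/N_glu) × (1 − L_gal)/(1 − L_glu).

The last factor disappears only when losses match, which potential-dependent uptake does not guarantee. Evidence is too thin to supply L, though identically imaged stained and unstained coverslips give it as 1 − S/N.

Therefore, count N directly on dye-free coverslips. Stain parallel ones for location and mitochondrial content, measuring content by immunofluorescence if potential differs.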